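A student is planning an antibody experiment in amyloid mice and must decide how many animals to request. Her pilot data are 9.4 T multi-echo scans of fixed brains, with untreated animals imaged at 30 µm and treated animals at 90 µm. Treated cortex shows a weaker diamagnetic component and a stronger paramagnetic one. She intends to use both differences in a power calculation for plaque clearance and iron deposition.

Question 1. Can those differences serve as her effect sizes?

No. In identical cortex, DECOMPOSE-QSM at 90 µm gives lower diamagnetic magnitude (|DCS|) and higher paramagnetic susceptibility (PCS) than at 30 µm. Simple cancellation would predict that both fall. Their opposite movement can counterfeit both of the drug effects she expects.

Question 2. How does she obtain usable estimates?

She denoises the complex data and crops the untreated k-space to 45, 60 and 90 µm, preserving the field of view. Each version needs fresh unwrapping, background removal, per-echo inversion and decomposition, with kernels of constant physical size. Binning finished maps would miss reconstruction bias. She then takes group differences and between-animal standard deviations at 90 µm, in matched cortex cleared of vessels and artifacts. These apply to an experiment scanned at 90 µm.

Question 3. Could a standard correction factor save her the work?

No. The evidence is too narrow to supply one. She should plot each component against voxel size to measure her own shift, and check the biological interpretation with amyloid and ferritin stains.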